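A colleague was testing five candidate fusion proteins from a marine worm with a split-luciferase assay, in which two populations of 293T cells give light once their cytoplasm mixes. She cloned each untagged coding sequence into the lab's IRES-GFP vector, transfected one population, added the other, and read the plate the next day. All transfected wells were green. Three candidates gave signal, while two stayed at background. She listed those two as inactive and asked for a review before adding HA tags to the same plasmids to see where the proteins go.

Green cells are usually taken to validate a negative, but GFP is translated independently and cannot show that enough candidate protein was made. A downstream IRES-GFP cassette can hide a weak fusogen, and a luminometer cannot detect fusion that never happened. Postpone the tags, which can impair activity themselves. Reclone both candidates untagged and alone on their transcripts, then read them beside the originals at matched times, with empty vector, a known fusogen and separate GFP wells. Evidence for this effect is limited, so let the new plasmids decide the calls.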